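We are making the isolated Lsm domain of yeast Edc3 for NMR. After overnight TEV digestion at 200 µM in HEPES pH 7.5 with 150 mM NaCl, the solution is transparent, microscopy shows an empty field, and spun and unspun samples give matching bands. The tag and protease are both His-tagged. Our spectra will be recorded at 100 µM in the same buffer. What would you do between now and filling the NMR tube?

Use a standard cleanup in your present buffer. Full-length Edc3 would need more care, since it forms droplets at submicromolar levels that salt and glycerol fail to disperse. With that protein, you would titrate arginine within the first hour, because the required amount rises as droplets age. Your domain has stayed dissolved overnight at twice the concentration you need, so there is nothing for an additive to fix.

First, spin the digest and run the supernatant through nickel resin with about 20 mM imidazole. The domain will flow through, while the tag and TEV remain bound. Next, run size exclusion in your NMR buffer, check the peak on a gel, and pool the clean fractions. Concentrate to slightly above 100 µM, mixing between short spins, and determine the concentration. Finally, add 5 to 10% D2O, adjust to 100 µM, spin once more and fill the tube.

Record a quick proton spectrum before committing to long experiments. Well-dispersed amide signals are the usual sign that the domain is folded.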